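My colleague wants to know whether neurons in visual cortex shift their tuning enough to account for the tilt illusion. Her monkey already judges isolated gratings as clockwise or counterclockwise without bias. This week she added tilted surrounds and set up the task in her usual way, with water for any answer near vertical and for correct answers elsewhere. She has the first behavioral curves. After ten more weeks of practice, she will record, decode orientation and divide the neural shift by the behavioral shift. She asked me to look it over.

The denominator of that ratio is at risk. Outside the freely rewarded band, each surround causes errors mainly in one direction, so the monkey gains water by adopting an opposing criterion. A few dozen sessions can substantially reduce the behavioral shift with perception unchanged, making the neurons seem to explain too much. Withholding or randomizing water near vertical leaves the same incentive.

She should change the rule now, since learned compensation would later be indistinguishable from perception. With isolated gratings interleaved, she should update this joint model after every trial:

Pr(clockwise) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Tilt is x, Φ is the cumulative normal, λ covers lapses and S_c is noise. Decision bias D is common to all surrounds, while perceptual shift P_c is zero for isolated gratings. This week's curves can supply priors to steady the fit. Water should follow "clockwise" above the posterior mean of P_c alone, and "counterclockwise" below it. P_c then becomes her denominator.

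Validation of this rule is limited, so I would also check for shrinking estimates across sessions before trusting the ratio.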